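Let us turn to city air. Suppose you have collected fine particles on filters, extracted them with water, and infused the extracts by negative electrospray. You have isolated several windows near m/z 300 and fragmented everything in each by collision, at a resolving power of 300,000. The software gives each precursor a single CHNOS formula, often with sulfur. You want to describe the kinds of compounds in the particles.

The mass difference between a singly charged ion and its fragment is the mass of whatever left, regardless of the formula you gave either one. That makes it an independent check on your assignment.

You need that check because peak width is m/R, here about 1 mDa. An ion containing phosphorus, chlorine or fluorine can sit that close to a CHOS ion and leave the peak looking perfect. If you accept only losses that fit the assigned formula, you erase the evidence for it.

So begin by recalibrating on the predictable CO₂ and H₂O losses, keeping peaks that have no formula. Next, gather losses from negative-ion reference spectra, ideally thousands, with their formulas and compound classes. Be sure to include P, Cl and F losses. Within each window, calculate measured precursor m/z minus measured product m/z for every singly charged pair. Match within ±0.2 mDa, adjusting to the errors of your standards.

Now comes the decisive step. Before any filtering, divide each precursor's matches into those its formula allows and those it forbids. Most sulfur losses should fall on CHOS precursors, and most nitrogen losses on CHNO precursors. Estimate chance matching with decoy losses and different tolerances, and check that ions which hardly fragment match almost nothing.

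If P, Cl or F losses recur above chance, mark the peak as possibly mixed or misassigned and assign it again with those elements. Seek higher resolution or isotopologues, such as ³⁷Cl at +1.9970 Da and about 32% per atom. Finding ³⁴S supports sulfur without excluding a second ion.

Finally, describe the consistent precursors by their proportions of putative classes, giving CO₂ and H₂O losses little weight. Compare ions of similar intensity, since stronger ones collect more matches.

Support for this approach is limited, comes from terrestrial organic matter, and lacks validation by spiking, so try known compounds in your aerosol extract. Matches prove neither parentage nor structure, and a weak ion's silence does not show purity.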